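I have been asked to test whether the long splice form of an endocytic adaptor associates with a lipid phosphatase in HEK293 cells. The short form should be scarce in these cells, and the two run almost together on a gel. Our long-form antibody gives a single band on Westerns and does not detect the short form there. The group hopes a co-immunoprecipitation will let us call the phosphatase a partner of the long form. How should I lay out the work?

Most people would start with antibody versus IgG in ordinary lysate and accept an enriched phosphatase band. But an antibody that is selective on a blot can still collect the other splice form and partner proteins, even with no bait present, and IgG cannot show that. The known case is an anti-PKM2 antibody in HeLa CHAPS lysate, which gives me reason to check ours. Our Western is no guarantee, since a pulldown uses roughly 50 to 100 times more lysate under different binding conditions.

The essential addition is lysate without the long form. Merely finding the short form in a wild-type eluate would not tell me whether it was captured directly or in a mixed oligomer with the bait.

1. I will obtain cells knocked out for the long form alone and grow them beside wild-type cells.
2. I will lyse both in CHAPS buffer, allowing 1 mg of protein in 1 mL per pulldown and saving 10 µg per input lane.
3. I will rotate each lysate overnight at 4 °C with beads carrying 0.6 µg of antibody, and in parallel with 0.6 µg of control IgG. All four samples get the same washes and elution.
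4. I will blot inputs and eluates for the long form, the short form and the phosphatase, using duplicate membranes because the forms run together. The short form gets its own selective antibody even if its input lane is blank, as it can still show up in the eluate.
5. I will compare short-form levels between inputs. Removing the bait can raise them markedly, which may exaggerate cross-capture.

Phosphatase that persists above IgG in the knockout would leave the isoform unresolved without excluding the long form. My first thing to try then would be another antibody validated by knockout immunoprecipitation. I will name the long form only when the phosphatase is lost from the knockout eluate and retained in its input.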